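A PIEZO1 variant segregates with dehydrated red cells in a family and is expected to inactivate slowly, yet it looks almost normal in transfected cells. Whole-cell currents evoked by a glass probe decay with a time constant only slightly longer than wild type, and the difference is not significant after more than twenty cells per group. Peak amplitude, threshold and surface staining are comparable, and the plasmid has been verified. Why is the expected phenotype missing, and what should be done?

Most likely poking hides the defect. The cell relaxes under a stationary probe, so channels probably deactivate as force fades, masking slow inactivation. More cells won't remove that bias. It doesn't hold in every preparation, so check with cell-attached pressure clamp in PIEZO1 knockout cells, alongside wild type and R2456H as a slow control.

Hold at -60 mV in a high-potassium bath, give 500 ms steps from 0 to -80 mmHg, and compare peak over end-of-step current near saturation. Patches also adapt, so test availability with a -60 mmHg pulse, with and without 500 ms at -20 mmHg immediately beforehand. Inactivated channels resist reopening.

If R2456H looks normal, suspect the assay. If it is clearly slow and your variant matches wild type on both measures, consider these in order:

1. Another gating property has changed. Slower deactivation, faster recovery or greater sustained current could each increase calcium entry. Check your existing traces for late current and total charge, then run brief and paired pulses.
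2. The phenotype needs the red cell membrane, since lipids and partner proteins strongly influence inactivation. Compare fresh carrier and control red cells by patch clamp or Yoda1 dose responses for calcium entry. Confirm dehydration by ektacytometry, and ship a control sample with the family's blood. Without blood, use a heterozygous knock-in in an erythroid line.
3. The variant is only linked to the cause. Check its population frequency and possible splicing effects, and review the rest of PIEZO1, plus KCNN4.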